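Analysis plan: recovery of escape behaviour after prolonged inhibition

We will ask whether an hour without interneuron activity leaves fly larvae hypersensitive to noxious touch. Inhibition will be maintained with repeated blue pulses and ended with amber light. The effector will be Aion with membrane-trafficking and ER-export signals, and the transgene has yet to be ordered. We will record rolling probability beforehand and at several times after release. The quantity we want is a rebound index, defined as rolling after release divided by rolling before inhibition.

Most people would order the strongest vector to guarantee an hour of silence, then calculate the ratio. However, trafficking-enhanced Aion needs less expression than its parent, and 20×UAS can suppress nociception before any pulse. That would lower our denominator, and the circuit might already have adapted to chronic impairment. The index would no longer describe rebound from a normal state.

We will therefore order a 5×UAS construct in pUAST-attB at attP2, without Syn21. Before calculating any index, we will compare absolute rolling probabilities in dark-reared, retinal-fed larvae with parental and no-retinal controls. If the baseline is abnormal, we will exclude light leaks and lower expression, even if blue light inhibits well. Normalising cannot repair that defect. Expression will be raised only if the baseline is normal and inhibition is insufficient.

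Separate larvae will confirm that inhibition lasts between pulses and that an immediate reset restores rolling. Because the vector recommendation rests on one opsin in one circuit, these checks will determine whether we proceed. We will report raw probabilities beside the index.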